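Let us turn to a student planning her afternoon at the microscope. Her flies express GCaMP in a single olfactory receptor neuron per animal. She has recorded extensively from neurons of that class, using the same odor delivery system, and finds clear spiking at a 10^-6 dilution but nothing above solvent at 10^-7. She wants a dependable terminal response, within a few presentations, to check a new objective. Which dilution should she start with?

She should start at 10^-6 or stronger. An electrode null can mislead when imaging sums dozens of converging axons, because detectability grows by as much as the square root of their number. But her indicator is in one neuron, and the square root of one is one. Its unlabeled neighbors contribute no calcium signal. She faces the same spontaneous firing as the electrode did, with optical noise added, so she has no reason to expect a lower threshold. She can choose her stimulus from the spike data, compare ΔF/F with solvent, and check her objective.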